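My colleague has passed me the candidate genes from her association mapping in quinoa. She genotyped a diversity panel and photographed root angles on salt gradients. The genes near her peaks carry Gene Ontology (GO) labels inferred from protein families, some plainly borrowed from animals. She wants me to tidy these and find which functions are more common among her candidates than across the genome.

These labels began as experiments in other species and travelled here through family resemblance. Curators chose the terms that fitted their observations, and some plant choices fall under, or regulate, processes officially reserved for animals. If I prune from those processes downward, I could erase the root biology she is seeking.

So my starting point should be everything experimentally supported throughout green plants, together with plant-exclusive terms. I'll add their ancestors and note where each came from. Wherever a taxon rule objects, I'll read the supporting records, keeping actual plant functions and rejecting likely predictions dressed in manual codes. Then I'll redo the ancestors.

For candidates and background equally, each disallowed prediction becomes the most specific permitted ancestor on every route upward. Those are guesses, so the old label stays alongside.

Afterward I need to explain any lost experimental annotations and lingering animal terms. I'll also browse the exclusions, since halotropism matters here and may need adding manually. I can't claim improved accuracy without checking against reserved experimental annotations.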